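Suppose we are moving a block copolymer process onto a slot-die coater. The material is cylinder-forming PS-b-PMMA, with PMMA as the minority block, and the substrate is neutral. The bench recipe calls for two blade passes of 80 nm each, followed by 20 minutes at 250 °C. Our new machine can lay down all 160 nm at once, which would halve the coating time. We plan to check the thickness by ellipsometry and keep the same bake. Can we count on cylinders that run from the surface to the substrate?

We cannot, and the ellipsometer will give us no warning. Consider what happens if you take that shortcut on the blade coater itself. Two 80 nm passes give you vertical cylinders all the way through. A single 160 nm pass gives you randomly oriented ones, even after the full bake. Make polystyrene the minority block and the preference reverses, so that its cylinders stand after one pass and lie flat after two. The number of passes is therefore a variable in its own right.

Will a slot die behave like a blade? It may or may not, so we test it. On the new machine, make a few films in one pass and a few in two, checking that the second pass leaves the first layer largely intact. Measure them to confirm equal total thickness. Bake them together, cleave them and examine the cross-sections.

If both sets are vertical throughout, we take the faster route for this recipe. If they differ reproducibly, we write the pass count that gives vertical cylinders into the process. Our first run on the slot die will include both kinds of film.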